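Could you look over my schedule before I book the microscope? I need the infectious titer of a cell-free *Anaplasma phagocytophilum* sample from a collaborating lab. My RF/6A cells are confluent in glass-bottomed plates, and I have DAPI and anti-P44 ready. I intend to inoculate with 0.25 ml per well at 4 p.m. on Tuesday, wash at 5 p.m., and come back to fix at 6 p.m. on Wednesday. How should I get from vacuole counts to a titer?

Because these vacuoles do not fuse, each records one infectious unit, provided that none has emptied. Emptying begins around 18 h in RF/6A cells, which is 10 a.m. on your Wednesday. By evening you would be counting leftover primary vacuoles mixed with newly seeded ones, and could expect only about a quarter of the proper count. That fraction is too rough to use as an adjustment.

The bacteria must make protein to get out, so you can hold them in place with chloramphenicol. Here is the revised schedule.

- On Tuesday at 4 p.m., make two independent twofold series and inoculate without delay, since infectivity falls quickly outside cells. Spin for 3 min at 1,000 × g, then incubate.
- At 5 p.m., rinse twice with warm buffer and feed with antibiotic-free medium. Keep the plates at 37°C in 5% CO₂.
- **On Wednesday at 8 a.m., the 16 h mark, add chloramphenicol to all wells at 34 µg/ml (105 µM), and do not wash it out.** Be punctual, because the drug cannot recover a vacuole that has already emptied.
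- At 4 p.m., fix for 10 min with ice-cold methanol. Your 6 p.m. slot also works with the drug present.

After staining, choose wells showing under 50 vacuoles per 40× field and average the DAPI/P44 double-positive vacuoles over four fields per dilution. Multiply that mean by well area over field area and by the fold dilution. Dividing by 0.25 then gives infectious units per milliliter.

Successive dilutions should give half the count. Also fix spare wells in paraformaldehyde and stain for vimentin, to outline vacuoles, and the late marker APH_0032. You want full vacuoles beside the nucleus without that marker. Empty, labeled ones at the surface or groups containing single bacteria suggest escape.

These times are established for only one strain. If yours differs, test hourly supernatants on fresh monolayers and treat two hours ahead of the first release.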